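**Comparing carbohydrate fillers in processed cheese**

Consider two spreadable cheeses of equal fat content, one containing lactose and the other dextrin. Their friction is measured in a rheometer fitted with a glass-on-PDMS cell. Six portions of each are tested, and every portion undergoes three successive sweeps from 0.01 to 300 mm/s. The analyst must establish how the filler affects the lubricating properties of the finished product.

Represent each cheese by the average of its first sweeps, each recorded on a fresh portion without prior sliding. Calculate this Stribeck curve speed by speed, with the standard deviation across portions, and hold resting time constant.

The reason is that the test can alter its specimen. Shear apparently breaks the emulsion and deposits fat on the contact, lowering the low-speed friction peak. A lactose recipe may change appreciably while a dextrin recipe hardly moves. Discarding the opening sweep, or blending it with the rest, therefore confuses lubrication with susceptibility to breakdown.

Plot separate means for the second and third sweeps, and express each portion's loss as (first peak − third peak)/first peak. Little loss, a constant peak width and no dip in the raw first sweep suggest a shear-stable cheese. Compare fillers at the peak and at preselected speeds within 2–200 mm/s, the range proposed for eating.

The fat film has been inferred from curve shapes. Test for merged droplets by microscopy, and for surface running-in with a stable Newtonian oil on unused pins.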